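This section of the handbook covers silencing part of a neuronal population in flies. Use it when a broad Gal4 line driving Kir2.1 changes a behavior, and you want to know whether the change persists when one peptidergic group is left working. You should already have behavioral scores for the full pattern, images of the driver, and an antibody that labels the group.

1. List every marker the group expresses in each segment, and mark the cells that most affect the behavior. Incomplete protection matters most there.

2. Consider Gal80 lines for all those markers, favoring any known to suppress your driver. The line named for the group may supply too little Gal80. For instance, MIP-Gal4 stays partly active under CCAP-Gal80 in the ecdysis-initiating neurons of abdominal neuromeres 1–4, so start with Burs-Gal80 or Pburs-Gal80, which suppress it there.

3. Note what a replacement misses, because co-expression varies by segment. Bursicon lines should not cover CCAP/MIP cells in neuromeres 8–9. Adding CCAP-Gal80 for them is reasonable but untested.

4. Stain each candidate with your own driver and UAS-mCD8-GFP at the assay stage. Require peptide without GFP in spared cells, and GFP in targets. The ranking above reflects qualitative larval staining and may change with driver or insertion.

5. Assay each candidate beside no-Gal80 and parental controls. Interpret the scores with the stains, since a partly protected neuron may still do its job.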